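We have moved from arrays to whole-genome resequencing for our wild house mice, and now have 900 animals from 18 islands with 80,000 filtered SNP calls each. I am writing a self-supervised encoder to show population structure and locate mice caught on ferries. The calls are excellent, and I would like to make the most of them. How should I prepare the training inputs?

Deliberately falsify some of those excellent calls. If paired views of a mouse differ only in which sites are concealed, held-out error can be about four times higher, even with severe concealment. The encoder may simply learn exact individual signatures, although that explanation is unproven.

Whenever you generate a view, sample two independent rates uniformly from zero to 0.99. Use the first to flip sites, making homozygotes heterozygous and sending heterozygotes to either homozygote by a coin toss. Use the second to mask sites afterward. Feed four one-hot states, including missing, into a small network with a normalized three-dimensional output.

Take two views as a and p, and other mice as negatives n. Shift each trio by subtracting (a+p+2n)/4, then divide by its greatest length. Your loss is log(1 + Σₙ[exp(a·n − a·p) − exp(−2)]).

The advantage may differ in your data. Before placing ferry mice, cross ceilings of 0, 0.5 and 0.99 for both rates, repeat across seeds, and predict withheld animals' islands from three nearest training neighbors.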